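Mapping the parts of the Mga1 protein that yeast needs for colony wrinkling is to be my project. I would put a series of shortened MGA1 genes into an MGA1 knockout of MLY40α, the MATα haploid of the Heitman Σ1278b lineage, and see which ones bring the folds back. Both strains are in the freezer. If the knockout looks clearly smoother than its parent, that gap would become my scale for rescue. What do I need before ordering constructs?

Every construct will be judged against that gap, so I need to know what produces it. MLY40α has a premature stop in RIM15, 1216G>T. In haploids of this lineage, losing RIM15 does little alone but enhances the weak or invisible smoothing caused by deleting MGA1. I could end up mapping regions that visibly matter only in a double mutant.

First I will sequence that position in both stocks. Two G reads would let me keep the plan, but I expect T. In that case I need four strains of one mating type: MGA1 present or deleted, each with and without intact RIM15. I can build all four in MLY41a, the MATa partner whose RIM15 is intact. Simply setting MLY41a beside my present knockout would mislead me, because MATα colonies in this lineage wrinkle less anyway.

I will grow the four together on yeast extract and peptone agar with 0.5% glucose and score on day six. If intact RIM15 narrows the gap, the narrower gap is MGA1's own effect. If that is too slight to score rescue, I will map in the double mutant and describe the regions as needed when RIM15 is defective.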